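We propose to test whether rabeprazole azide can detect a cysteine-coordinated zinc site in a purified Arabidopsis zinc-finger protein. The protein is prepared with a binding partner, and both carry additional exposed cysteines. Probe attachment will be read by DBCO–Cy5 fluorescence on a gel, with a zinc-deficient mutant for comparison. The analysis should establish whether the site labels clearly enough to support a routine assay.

Ordinarily, N-ethylmaleimide (NEM) would be withheld until labelling ends, but the competition this avoids may matter little at a zinc site. Purified DENR–MCTS1 still accepts rabeprazole azide in NEM, and on visual inspection its DENR band is stronger and cleaner than without it. A likely explanation is that uncapped thiols remove or relocate the label. Neither a benefit for our plant protein nor an advantage over prompt quenching can be assumed, so we will test both.

We will label with 2 µM probe for 10 minutes at room temperature, adding 1 mM NEM shortly before, simultaneously or immediately afterwards. A fourth sample will receive none. Pretreatment will be brief because NEM gradually releases zinc, and 2.5–5 mM ruins some sites within 15 minutes. Each condition will have a probe-free control, since free thiols also bind the dye. All will receive 1 µM DBCO–Cy5 for 2 hours and share one non-reducing gel.

We will require a probe-dependent band that largely disappears in the mutant. We will adopt early NEM only if it improves on late NEM, and otherwise quench straight after labelling.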